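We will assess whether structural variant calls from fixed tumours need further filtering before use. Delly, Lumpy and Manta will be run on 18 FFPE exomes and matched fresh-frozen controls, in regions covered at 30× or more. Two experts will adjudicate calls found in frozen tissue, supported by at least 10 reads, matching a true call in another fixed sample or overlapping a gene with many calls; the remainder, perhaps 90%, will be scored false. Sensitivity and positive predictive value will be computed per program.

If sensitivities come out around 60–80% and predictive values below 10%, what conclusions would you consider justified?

Scoring about 90% of calls false without inspection caps the pooled predictive value near 10%, so the interpretation rests on whether that rule is sound. Some real variants could be discarded, particularly subclonal events absent from the frozen piece. However, these calls have weak support in well-covered regions and no corroboration in frozen tissue or other samples. That is the expected profile of the chimeric fragments common in FFPE libraries. Raising predictive value even to 50% would require roughly 45% or more of them to be real, which is implausible. A few percent being real would shift the estimate without changing the decision.

The reference set also comes from the callers themselves, so variants missed by all three in both tissues go uncounted. This makes sensitivity optimistic, but does not explain away the excess false calls.

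The justified conclusion is that these programs recover most of the detectable, adjudicated variants in well-covered exome regions, but their raw FFPE output is dominated by false positives and needs further filtering before use. The 60–80% sensitivity applies to that reference set, and the predictive values may be somewhat low. Filters should be judged by how many true calls they retain, since filtering cannot recover the 20–40% already missed.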